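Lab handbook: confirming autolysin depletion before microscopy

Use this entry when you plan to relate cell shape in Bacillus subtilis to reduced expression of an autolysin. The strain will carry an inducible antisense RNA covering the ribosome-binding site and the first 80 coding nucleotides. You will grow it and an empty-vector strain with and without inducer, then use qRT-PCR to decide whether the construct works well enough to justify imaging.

A quick verdict of "no knockdown" from downstream primers could condemn a good construct. In Staphylococcus epidermidis, antisense with ends that pair into a stem can lower the binding-site signal about a hundredfold with little change farther along. Findings vary among laboratories, so treat this as something to look for in Bacillus.

1. Place the main primer pair across the edge of the covered region, for example at +15 to +35 and +135 to +155. Neither antisense nor plasmid carries the outer site, so neither amplifies exponentially.
2. Test plasmid alone, which should give no product. Compare empty-vector cultures with and without inducer, which should match, to exclude an effect of the inducer itself.
3. Add a downstream pair and one in each later gene of any shared operon. Keep their results separate, because positions can disagree.
4. Harvest early and late, such as at 6 and 12 hours, since apparent knockdown can wane within hours.
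5. Subtract reference Ct from target Ct, then subtract the uninduced difference from the induced one. This is ΔΔCt, and 2^(−ΔΔCt) gives the fraction of signal left.
6. Combine induced and uninduced RNA 1:1 before reverse transcription. Assay the mixture and both originals at both positions. A mixture far below the originals' linear average reveals interference, which can inflate knockdown.
7. Measure autolysin protein or activity if there is interference or neither position falls, because antisense can stop translation without removing RNA.
8. Report only what you measured. If the data support it, "signal fell at the antisense boundary but persisted downstream" is safe. "The transcript was cleaved" goes too far, as intact RNA with antisense obstructing the assay could look the same. So does quoting the signal drop as protein loss.

Keep both pairs until you have shown that they fall alike, and never cancel imaging on the downstream reading alone.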